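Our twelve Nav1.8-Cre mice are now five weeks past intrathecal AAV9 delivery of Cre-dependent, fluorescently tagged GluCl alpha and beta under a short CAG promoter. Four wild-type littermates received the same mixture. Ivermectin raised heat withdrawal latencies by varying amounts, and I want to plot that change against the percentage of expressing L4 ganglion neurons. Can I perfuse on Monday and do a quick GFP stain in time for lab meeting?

A quick stain could miss weakly expressing neurons and weaken your correlation, because tagged GluCl may barely exceed background even with antibodies. Get an RNAscope kit and a matching eGFP probe before perfusing, and count cells by tag mRNA. Image negative-control-probe sections identically and use their mean plus two standard deviations as the cutoff. Calculate the fraction above it among at least 300 neurons per mouse, then repeat in your injected wild types to measure leak. The antibody shortfall has not been quantified, so stain neighbouring sections if you want to gauge it.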